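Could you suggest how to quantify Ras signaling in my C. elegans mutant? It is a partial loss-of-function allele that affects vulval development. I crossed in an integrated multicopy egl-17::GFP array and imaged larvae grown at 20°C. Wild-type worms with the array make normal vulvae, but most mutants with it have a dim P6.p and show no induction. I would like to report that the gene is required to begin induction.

First find out what the mutant does without the array. Extra regulatory DNA, an insertion, or linked variants can be harmless in wild type yet turn weak induction into none in a hypomorph.

Raise wild-type and mutant worms, each with and without the array, at 20°C, and score induced cells by DIC microscopy. Define the defect in array-free mutants, and measure endogenous egl-17 transcripts there by single-molecule FISH. If the array changes the mutation's effect, treat its chromosome as a modifier. Quantify GFP only if severity is equal and could still get worse.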